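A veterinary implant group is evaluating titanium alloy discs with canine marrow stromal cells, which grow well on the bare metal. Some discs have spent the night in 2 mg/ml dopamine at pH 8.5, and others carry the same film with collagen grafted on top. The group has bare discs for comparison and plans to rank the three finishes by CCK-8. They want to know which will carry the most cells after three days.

The color in each well comes from the cells that attached, multiplied through division, and then reduced the reagent. A surface can influence attachment, division and metabolism separately.

**Question 1. How should polydopamine alone compare with bare metal?**

It should read higher for roughly 12 hours and lower over 24–72 hours. Choosing the stickier finish overlooks the slower division caused by contact with the film. The cells keep multiplying and remain similarly active, but fewer accumulate. Grafted collagen can raise the signal, whereas serum in the medium is no substitute. A net gain from polydopamine alone is more plausible on materials that cells barely grip.

**Question 2. How should the group test that prediction?**

They should keep all three finishes as separate groups and vary dopamine concentration and coating time, because a light treatment may do nothing detectable. Seeding should be sparse, at most about 4,000 cells per area of a 96-well plate well. They should read at 6, 24, 48 and 72 hours, subtract blanks, and divide by the bare-disc value at each time to find the crossover. Published findings conflict, and the detailed division evidence comes from human marrow stem cells in one laboratory, so a canine pilot must establish whether there is a gap and how large it is.

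**Question 3. Would a lower reading show toxicity?**

It would not do so alone. The group should estimate cell number from DNA and divide corrected signal by it. An unchanged quotient points to fewer cells. EdU or Ki67 can confirm slower division, and during exponential growth, doubling time = elapsed time × ln 2 / ln(final count / initial count).

Adhesion is measured separately as the fraction retained after inverted centrifugation at 900 g for 10–15 minutes. Finally, they should incubate the reagent and its colored product with cell-free coated discs, repeat with an ATP assay, and test free particles on cells. Harmless particles would not exclude an effect that requires contact with the coating.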